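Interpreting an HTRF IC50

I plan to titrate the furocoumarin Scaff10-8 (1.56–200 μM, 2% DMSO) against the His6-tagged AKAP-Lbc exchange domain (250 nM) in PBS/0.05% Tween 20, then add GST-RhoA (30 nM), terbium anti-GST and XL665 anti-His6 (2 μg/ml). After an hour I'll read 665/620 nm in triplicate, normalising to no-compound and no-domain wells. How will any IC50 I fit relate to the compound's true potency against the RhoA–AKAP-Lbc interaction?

My first thought is optical, because furocoumarins absorb near the roughly 337 nm excitation wavelength. At 200 μM, absorbance could reach a few tenths in a small well. But weaker excitation lowers the 620 and 665 nm signals together, so the ratio largely cancels it, and the compound's own nanosecond fluorescence dies before the delayed read. Faking half-maximal inhibition would require a selective effect on one channel or on antibody binding, which I have no particular reason to expect.

Next I wonder whether the protein concentrations shift the curve. Depletion is negligible with micromolar compound and nanomolar proteins. For competition at RhoA, the IC50 should exceed Ki by roughly 1 + 250 nM/Kd. A large shift needs a Kd well below 250 nM, whereas exchange domains usually bind nucleotide-loaded RhoA weakly. I would expect a small factor unless your RhoA is nucleotide-free.

Finally, a hydrophobic compound could aggregate or precipitate at the highest doses. The Tween makes aggregation-driven inhibition less likely, although its micelles may modestly lower the free concentration. I would mainly distrust a curve defined only by the top one or two points.

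Overall, I expect a well-defined IC50 to be a reasonable measure of potency against this interaction, probably within a few-fold of Ki and erring on the weak side. I would report it as an apparent IC50 under these conditions, keeping DMSO at 2% in the controls and checking the raw 620 nm counts. A flat titration against a GST-His6 fusion would confirm that the detection pair is unaffected.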